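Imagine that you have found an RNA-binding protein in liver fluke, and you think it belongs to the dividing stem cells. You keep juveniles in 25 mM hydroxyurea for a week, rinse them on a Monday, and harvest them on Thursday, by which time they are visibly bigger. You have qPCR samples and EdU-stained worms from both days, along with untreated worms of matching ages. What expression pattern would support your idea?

You should expect the transcript to be low on Monday and still low on Thursday. After this treatment the body resumes growing while labelled nuclei remain scarce, so demanding a rebound could discard a real stem cell gene. Divide your gene, nanos and the EdU counts by their age-matched controls, and ask whether they stay down together. The evidence here is limited, and the transcript pattern is predicted from cell counts, so check your own stained worms. Insist on a rebound only at a dose where you have seen labelling return.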